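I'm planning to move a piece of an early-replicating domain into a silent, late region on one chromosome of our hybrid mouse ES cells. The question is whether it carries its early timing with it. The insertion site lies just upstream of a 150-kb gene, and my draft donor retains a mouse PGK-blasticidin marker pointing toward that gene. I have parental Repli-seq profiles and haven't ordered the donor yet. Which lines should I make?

Make fragment-plus-marker and marker-only lines, with two independent clones of each, but change the donor first. Mouse PGK can advance a late domain without help from a test fragment, which would mimic the result you hope for.

Order the marker with human PGK, a short transcript and a polyA signal. Such cassettes rarely cause a detectable advance in mouse ES cells. The direct contrast with mouse PGK is known upstream of Ptn, however, and your locus and resistance gene could alter it. Make sure that the promoter won't drive your 150-kb neighbor, because human PGK can also advance timing when transcribing a long gene.

Run early/late Repli-seq on both sets alongside the parent. In each 50-kb window, find the difference in log2(early/late) between edited and unedited homologs, then subtract their parental difference.

If the marker-only clones move beyond replicate variation, try excising the cassette and retest. If they hold steady at the resolution you need, use them as the baseline and assign any further advance to your fragment.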